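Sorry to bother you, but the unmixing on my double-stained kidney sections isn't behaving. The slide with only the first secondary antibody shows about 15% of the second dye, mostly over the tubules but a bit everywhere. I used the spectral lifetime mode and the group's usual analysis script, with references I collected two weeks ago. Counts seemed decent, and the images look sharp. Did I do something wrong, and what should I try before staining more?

You probably did nothing wrong, and running that single-stain control was exactly right. The likeliest cause is kidney autofluorescence. Tubules, especially proximal ones, fluoresce strongly, and if the script only knows about two dyes, it has to assign that light to one of them.

Image an unstained section, fixed and mounted the same way, at identical settings, and run it through the script. If the second dye appears over the tubules at a similar absolute intensity, you have your answer. Compare photon counts, because percentages mislead in dim areas. Then add that section's spectral and lifetime signature as a third reference. You may need separate ones for tubules and the remaining tissue.

The next suspect is reference mismatch, which could explain the bit you see everywhere. Timing can drift in two weeks, and dyes in solution behave differently from conjugates in mounted tissue. In that case, the false signal will rise in proportion to the first dye's brightness. Collect new references in the same session as your samples, using brightly labelled areas of single-stained sections and subtracting the autofluorescence contribution.

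A small floor can also come from noise, since fits that forbid negative amounts are biased upwards in dim pixels. If 3 by 3 binning before fitting reduces it, bin or collect for longer. Real contamination with the second antibody is less likely, and would show that dye's own spectrum and decay in the affected regions.

Test the revised analysis on different fields from those used for the references. Each single-stained slide should show only a few percent of the absent dye at most, and what remains sets your detection threshold. Your existing double-stained images may well be recoverable by reanalysis.

If autofluorescence still dominates, try TrueBlack or 0.1% Sudan Black B in 70% ethanol on a spare section, then collect new references. Sudan Black can add far-red background. Otherwise, move the weaker target to a far-red dye, where kidney is much quieter.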